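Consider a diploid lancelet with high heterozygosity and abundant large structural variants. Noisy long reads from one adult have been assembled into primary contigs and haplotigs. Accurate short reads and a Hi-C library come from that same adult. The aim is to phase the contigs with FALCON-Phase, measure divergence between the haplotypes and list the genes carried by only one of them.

Take a haplotig of length L whose outermost matches to its primary run from s to e. Haplotype-specific ends cannot align, and default placement keeps only e − s bases. Therefore:

loss = s + (L − e)

Summed over haplotigs, this can reach tens of megabases, understating divergence and making genes seem absent. Chaining cannot reach beyond s or e. The loss vanishes when the reported start is 0 and the reported end is L.

Sequence on one haplotype receives half the homozygous read depth, so its loss appears as missing half-depth k-mers. The procedure follows.

1. Run Merqury with the short reads for a baseline. If many heterozygous k-mers are already missing, consider assembling their reads with SPAdes and adding contigs of at least 500 bp and 10× coverage, accepting extra fragments and duplicates.
2. Run purge_dups with cutoffs from your depth histogram. Purge the resulting haplotigs again, rename them after their primaries, and record length and completeness.
3. Make the essential change in the script converting alignments to placements: report 0 and L for every placed haplotig. The alignment still determines its position on the primary.
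4. Repeat placement and mincing. Minced length should approximate combined input length, with unplaced haplotigs accounted for separately. Then map Hi-C reads and phase.
5. Emit both formats. Pseudohaplotypes suit scaffolding and annotation, but copy the primary wherever haplotigs are lacking, creating false homozygosity. Call differences from unzip-style haplotigs aligned to the phased primary.
6. Recount k-mers across both phases, expecting almost no growth in the missing heterozygous peak. Check duplicated k-mers and BUSCO genes within each phase.
7. Test apparent gene absences with read depth and breakpoint-spanning reads, since fragmentation also mimics loss.

Supporting evidence is narrow, and retention does not establish correct position or phase. If your version's default mincing loses little, skip the edit.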